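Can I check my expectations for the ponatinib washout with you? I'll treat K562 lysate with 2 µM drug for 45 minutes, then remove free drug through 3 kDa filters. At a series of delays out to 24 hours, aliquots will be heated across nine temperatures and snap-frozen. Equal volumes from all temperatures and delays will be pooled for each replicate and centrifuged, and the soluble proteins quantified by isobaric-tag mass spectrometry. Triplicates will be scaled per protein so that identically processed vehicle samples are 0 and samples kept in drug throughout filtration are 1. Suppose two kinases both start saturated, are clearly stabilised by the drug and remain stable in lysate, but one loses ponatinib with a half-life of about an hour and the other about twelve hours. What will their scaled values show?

The twelve-hour kinase will have the clearly higher scaled value, and the one-hour kinase will sit closer to vehicle. Both should fall between 0 and 1, with the exact numbers set by your choice of delays.

Each aliquot records how much kinase is still bound when you heat it, because bound protein better resists aggregation. Pooling across temperatures gives you something proportional to the area under the melting curve, and the extra area over vehicle should roughly track occupancy. Your scaling then removes differences in abundance and in how strongly ponatinib stabilises each kinase.

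The step I'd pause over is pooling the delays, since you'll never see the decay curves themselves. Could that erase the difference? It could if the two curves crossed, or if one protein deteriorated during the wait. But both start saturated and remain stable, and the slower one has more drug bound at every later time. Heating has already fixed each aliquot's soluble fraction, and the aggregates won't appreciably redissolve on cold mixing, so equal volumes simply average the signals. You give up the shape of each curve, but the average still rises with residence time.

To put rough numbers on it, suppose your delays are 0, 1, 2, 4, 8 and 24 hours, counted from full occupancy. The fast kinase would be about 100, 50, 25, 6, 0 and 0% occupied, averaging 0.30. The slow one would be about 100, 94, 89, 79, 63 and 25% occupied, averaging 0.75. With many evenly spaced delays, the values would instead approach 0.06 and 0.54. Dissociation during filtration would lower both somewhat, affecting the fast kinase proportionally more.

Either schedule gives a gap that triplicates should resolve for clearly stabilised proteins, so your pooled values will rank these two correctly by how long they hold ponatinib.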